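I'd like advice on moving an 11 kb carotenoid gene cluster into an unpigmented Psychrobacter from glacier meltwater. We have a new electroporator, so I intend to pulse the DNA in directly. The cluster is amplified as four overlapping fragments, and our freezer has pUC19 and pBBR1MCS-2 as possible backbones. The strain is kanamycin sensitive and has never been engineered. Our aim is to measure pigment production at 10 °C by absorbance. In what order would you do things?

Choose and test the replicon first, and assemble the cluster last. A pulse gets DNA inside, but colonies require the cell to copy it. Neither backbone is assured of that. pBBR1MCS-2 can fail to replicate in Psychrobacter, and ColE1-type plasmids such as pUC19 are an unreliable fallback.

Start with an E. coli shuttle containing a native Psychrobacter replication region. To make one, add the replication gene with its promoter and origin to pBBR1MCS-2. For 11 kb, consider taking that region from a large plasmid, though the benefit is unproven.

Electroporate the empty shuttle and unmodified pBBR1MCS-2 into the same batch of cells, including a no-DNA control. This comparison matters because findings vary across labs, and at least one strain accepts the unmodified vector. Transformants with just the shuttle suggest a replication barrier. If you get none at all, delivery or restriction may be responsible, so try conjugation with donors checked on a permissive host.

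Confirm that purified transformants yield intact plasmid. Then determine the share of colonies that remain resistant after a full production period without kanamycin. Assemble your fragments in the vector that holds up.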